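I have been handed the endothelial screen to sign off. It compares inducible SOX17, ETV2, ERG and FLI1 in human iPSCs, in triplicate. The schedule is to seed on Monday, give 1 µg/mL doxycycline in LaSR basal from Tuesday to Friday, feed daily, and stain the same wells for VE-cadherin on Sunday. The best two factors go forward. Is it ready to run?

I notice that we would be eliminating candidates after seeing each in a single environment. Such a contest rewards whichever happens to suit that environment, and replicates only repeat the bias.

Here the environment is an undisturbed well of LaSR basal, which can shortchange at least two entrants. SOX17 can sit below 5% in it, yet reach about 44% if replated. ETV2 can manage only about 30%, against over 90% in plain DMEM/F12. Neither effect is explained, so I cannot guess what ERG and FLI1 prefer, and our top two could be wrong.

I will expand the layout before approving it. Every factor gets LaSR basal, mTeSR and plain DMEM/F12, each with and without a day 2 Accutase passage. Passaged cells go onto laminin-511 fragment at about 18,000 cells/cm², with 5 µM Y-27632 and doxycycline maintained. I will add uninduced controls and choose only after seeing all six conditions.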